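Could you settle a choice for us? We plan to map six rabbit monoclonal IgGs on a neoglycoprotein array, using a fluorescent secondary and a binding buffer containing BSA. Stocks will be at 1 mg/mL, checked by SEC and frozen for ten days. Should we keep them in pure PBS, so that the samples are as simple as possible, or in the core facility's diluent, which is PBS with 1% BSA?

Your choice decides what surrounds a protein while it freezes, and leaving everything out has consequences too. Unprotected binding proteins can come out of that stress sticking to new things, probably because some molecules unfold a little or clump together. In your case, the pure stocks could light up a handful of extra spots. With most of the slide still dark, you would take those for real cross-reactivity and might reject a good clone.

Use the diluent. Freezing IgG in unsupplemented PBS can create selective-looking false positives that analytical SEC fails to reveal, and 1% BSA substantially reduces them. Your assay contains BSA anyway. Take absorbance readings and run SEC first, since BSA interferes with both, and save some antibody unfrozen. Make sure the final BSA concentration is 1% before the first freeze, and store single-use aliquots at −80 °C. Then let the array report on quality: include a similarly stored antibody to a known protein, and set aside for retesting any clone that binds only trouble spots such as dinitrophenylated BSA or the Kdo trisaccharide.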